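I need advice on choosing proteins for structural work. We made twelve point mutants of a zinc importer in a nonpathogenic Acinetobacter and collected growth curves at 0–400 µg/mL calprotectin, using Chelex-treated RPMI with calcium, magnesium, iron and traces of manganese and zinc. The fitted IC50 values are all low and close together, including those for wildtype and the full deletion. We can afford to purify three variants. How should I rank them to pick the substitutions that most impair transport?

Hold off on ranking, because an assay that cannot distinguish wildtype from the deletion cannot grade anything between them. Your IC50 values may mostly reflect calprotectin's removal of manganese, which no version of a zinc importer would overcome.

First, remake the medium so that the wells contain 25 µM manganese and no supplemental zinc. That exceeds the roughly 17 µM bound at your maximum dose (µg/mL ÷ 24), leaving zinc as the limiting metal.

Next, try only wildtype and the deletion. Findings from other laboratories are inconsistent, so establish that both tolerate the manganese, that calprotectin separates them, and that 25 µM zinc closes the gap. Add minimal zinc to the base medium only if a strain cannot grow there without calprotectin.

Then rerun all twelve variants under those conditions. Examine the curves, normalize growth at 10–12 hours to each strain's zero-dose wells, and accept IC50 values only from converged fits. Choose the three that behave most like the deletion, after checking that they still make normal amounts of protein.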